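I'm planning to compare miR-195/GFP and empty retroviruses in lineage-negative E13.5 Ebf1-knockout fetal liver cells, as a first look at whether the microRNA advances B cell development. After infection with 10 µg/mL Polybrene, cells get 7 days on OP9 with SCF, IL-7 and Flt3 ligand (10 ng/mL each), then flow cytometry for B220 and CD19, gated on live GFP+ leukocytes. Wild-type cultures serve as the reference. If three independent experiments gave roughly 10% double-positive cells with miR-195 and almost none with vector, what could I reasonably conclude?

Ebf1-deficient progenitors can express B220 but normally stall before becoming CD19-positive, so CD19 carries most of the information here. Could miR-195 switch on that one marker without moving the cells along the lineage? MicroRNAs generally repress their targets, so it would have to act through a regulator of Cd19. That gene normally depends on Pax5, downstream of EBF1, and is silent in these cells. Isolated induction would need a route that opens this tightly lineage-restricted locus while leaving the surrounding programme untouched. In B220-positive progenitors on OP9 with IL-7, partial engagement of the B cell programme is much the likelier explanation, and the stain is appropriate for a first look.

The comparison is also sound. Both arms share infection, Polybrene, stroma and cytokines, and your gate selects live, transduced leukocytes. Roughly 10% against almost none, in three independent experiments, is a clear difference at a stage these cells ordinarily fail to reach. The wild-type cultures will show how the frequency and staining intensity compare with normal development.

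You could reasonably conclude that miR-195 enables a fraction of Ebf1-knockout progenitors to advance to a B220+CD19+, pro-B-like phenotype, supporting a partial bypass of the EBF1 requirement in culture. That justifies going on to B lineage transcripts and immunoglobulin rearrangement to learn how far they progress.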